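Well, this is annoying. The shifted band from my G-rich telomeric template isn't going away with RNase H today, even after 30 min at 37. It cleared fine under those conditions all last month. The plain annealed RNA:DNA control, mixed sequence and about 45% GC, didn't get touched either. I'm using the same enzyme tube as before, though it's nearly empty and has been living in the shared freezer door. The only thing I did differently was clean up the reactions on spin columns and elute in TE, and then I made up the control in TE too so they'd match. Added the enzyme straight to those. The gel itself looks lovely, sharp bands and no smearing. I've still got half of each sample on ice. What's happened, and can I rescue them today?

Your RNase H almost certainly has no magnesium to work with. TE supplies none, and its EDTA mops up any traces left after the columns. The ordinary hybrid failing too points to the digest, rather than a resistant telomeric structure, and the samples should be fine to rescue today.

- Add 10x RNase H buffer to 1x, plus enough MgCl2 to reach about 5 mM total, comfortably above the 1 mM EDTA in standard TE.
- Try a little of the control first, with 2 to 5 units for 20 to 30 minutes at 37°C. Run the old enzyme and a fresh or borrowed tube side by side, alongside a no-enzyme lane.
- If both clear it, magnesium was the problem. If only the fresh one does, the old tube has also died in the freezer door. If neither does, remake the control in fresh reaction buffer and retest.

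Then digest your remaining samples with whichever enzyme works, keeping an undigested aliquot in the same buffer. If those halves already contain enzyme, take that aliquot before adding magnesium and leave it in TE. Keep everything on ice meanwhile, and don't heat it.

Next time, elute in 10 mM Tris and add reaction buffer before the enzyme, and move the tube to the back of the freezer.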